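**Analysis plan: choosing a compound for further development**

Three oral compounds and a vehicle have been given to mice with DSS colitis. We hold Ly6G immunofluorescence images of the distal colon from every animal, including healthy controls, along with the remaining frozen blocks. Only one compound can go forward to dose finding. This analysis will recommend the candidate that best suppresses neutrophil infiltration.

Candidates would ordinarily be ranked by total Ly6G-positive cells, but that could put the best compound last. Distal colonocytes, unlike proximal ones, express abundant Ly6G without any inflammation. A compound that prevents ulceration preserves those cells and may appear to increase infiltration. Because epithelial survival can differ between arms, subtracting the healthy baseline will not repair the ranking.

We will therefore recut the blocks at a matched distance from the anus and stain for E-cadherin, neutrophil elastase and DAPI. Epithelial cells will be assigned first. Only elastase-positive, E-cadherin-negative cells will qualify as neutrophils, with nuclear shape verified in a subset. A blinded reader will score crypt abscesses and intraepithelial neutrophils manually.

Each mouse will contribute its neutrophil total divided by millimetres of muscularis mucosae, which avoids dilution by oedema. Compounds will be ranked by their ratio to vehicle, with confidence intervals.

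As this scoring lacks formal validation, we will first pilot it on inflamed colon and both healthy segments, requiring near-zero counts in healthy distal tissue.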